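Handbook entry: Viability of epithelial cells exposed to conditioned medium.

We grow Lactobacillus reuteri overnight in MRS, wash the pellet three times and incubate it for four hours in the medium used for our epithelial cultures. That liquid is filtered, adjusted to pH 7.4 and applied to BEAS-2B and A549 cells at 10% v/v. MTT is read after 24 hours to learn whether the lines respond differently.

A shared dose misleads when the sample carries MRS, since a few percent of that broth can halve the BEAS-2B signal while other lines withstand far more. Here the washes remove the broth and the products are collected in cell medium. Run the ordinary comparison at 10%, with no broth titration.

1. Incubate, filter and adjust a portion of the same medium without bacteria. This provides a control with the same handling as the sample.

2. Seed each line at its usual density, so that absorbance stays within the assay's linear range.

3. Add sample or control at 10%, and include untreated wells and cell-free blanks. These establish normal signal and background.

4. Calculate 100 × (sample − blank)/(control − blank) for each line. Using each line's own control allows for differences in baseline MTT reduction.

5. Repeat with at least three independent bacterial preparations, because replicate wells do not capture variation between batches.

6. Report the difference between lines with its confidence interval. It can be read as a difference in response to the bacterially conditioned medium.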